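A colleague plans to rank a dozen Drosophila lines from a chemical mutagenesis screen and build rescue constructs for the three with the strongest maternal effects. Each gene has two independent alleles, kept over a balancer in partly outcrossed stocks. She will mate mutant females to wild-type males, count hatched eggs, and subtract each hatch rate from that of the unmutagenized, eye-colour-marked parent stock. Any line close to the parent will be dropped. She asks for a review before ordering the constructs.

The plan needs a second control before any line is dropped. An unmutagenized parent can hatch badly itself. With wild-type fathers at 25°C, one Zuker *bw; st* stock hatches about half its eggs, while partly outcrossed mutant/TM6 heterozygotes exceed four-fifths. That shifts a deficit by about 30 points, enough to change which lines look worth keeping.

Her parent may or may not behave that way, so she should add balancer heterozygote mothers, use the same males throughout, and compare the controls first. If both hatch well, her subtraction stands.

If the parent falls short, she should stage timed, DAPI-stained embryos. She should analyze all eggs, repeat without those that have not completed cycle 1 in every genotype, and report both results with the fractions removed. In the Zuker stock, this removes the controls' staging difference while leaving a later delay visible. It also discards earlier mutant effects and cannot rank genes by the hatching loss they cause.

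In that event, she should order constructs first for genes whose two alleles both lag behind the converged controls.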